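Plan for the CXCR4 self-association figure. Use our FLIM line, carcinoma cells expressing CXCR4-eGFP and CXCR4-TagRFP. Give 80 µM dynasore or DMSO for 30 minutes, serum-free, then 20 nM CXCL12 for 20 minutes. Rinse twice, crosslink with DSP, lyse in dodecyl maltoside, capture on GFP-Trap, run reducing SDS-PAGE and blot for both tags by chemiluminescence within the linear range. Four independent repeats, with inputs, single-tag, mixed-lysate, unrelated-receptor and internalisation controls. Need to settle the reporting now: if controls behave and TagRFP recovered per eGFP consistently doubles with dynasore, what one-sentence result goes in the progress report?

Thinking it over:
Before fixing the wording, I should ask whether dynasore could double that ratio without changing how the receptors associate. It is a coloured compound that can interfere with fluorescence, which would worry me if I were measuring lifetimes in this line. Here, though, the fluorescent proteins serve only as a capture handle and antibody targets. The drug will be long gone by the time I develop the membrane, so its optical properties cannot affect the bands.

Could it alter the crosslinking or extraction? Dynasore has no primary amine to compete for DSP, and two rinses should leave very little compared with the crosslinker or the dodecyl maltoside. It will keep more receptor at the surface, but DSP crosses membranes, so endosomal CXCR4 in the DMSO cells remains within reach. Any substantial difference in solubilisation would show in my inputs, and the mixed lysates cover association after lysis.

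Blocking uptake might also spare CXCR4 from degradation, leaving more to recover. Twenty minutes of CXCL12 is short for a twofold difference in abundance, however, and both tagged forms should be spared alike. I am normalising to captured eGFP, with inputs to reveal any shift in available TagRFP, while the unrelated receptor tests for indiscriminate capture of membrane neighbours.

That leaves dynasore's effects on cholesterol and actin, which could change receptor packing independently of dynamin. The internalisation control would show that uptake was blocked, without proving that the block caused the increase. Still, association altered by that route would be a real effect of dynasore, so this matters only if I claim a mechanism. Naming the drug and the measurement is enough for a progress report, and I am confident the design supports that as it stands.

If the result comes out that way, I will write: "In CXCL12-stimulated carcinoma cells, dynasore increased crosslinked co-precipitation of CXCR4-TagRFP with CXCR4-eGFP approximately twofold relative to DMSO in four independent experiments, consistent with increased CXCR4 self-association."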